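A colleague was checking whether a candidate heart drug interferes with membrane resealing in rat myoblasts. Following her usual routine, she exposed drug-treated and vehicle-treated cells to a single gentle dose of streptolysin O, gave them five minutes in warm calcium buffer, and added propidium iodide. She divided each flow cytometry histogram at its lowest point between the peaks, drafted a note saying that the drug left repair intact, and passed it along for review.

The note is premature. Partly resealed cells can form a right-shifted dim peak or an intermediate population, which her divider scores as repaired. She should gate at the 99th percentile of live no-toxin cells, checking both groups' baselines. Because slow cells may catch up after mild injury, she should also compare doses across roughly 50–300 ng/ml after only one to two minutes of repair, chilling before staining and keeping the gate fixed. Experience with this approach varies among labs, so she should check her result by imaging attached myoblasts.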